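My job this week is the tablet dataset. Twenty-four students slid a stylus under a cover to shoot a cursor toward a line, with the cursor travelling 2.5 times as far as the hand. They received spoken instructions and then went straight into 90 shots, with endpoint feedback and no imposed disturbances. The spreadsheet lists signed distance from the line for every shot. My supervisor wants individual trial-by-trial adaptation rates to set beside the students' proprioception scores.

Most people would first regress the change in error on the current error across all 90 shots. I can see why that would mislead here. The students did not know the gain, so many will have overshot repeatedly while working it out. Those big errors of one sign have great leverage and drag the rate downward. Any relationship with proprioception could then reflect initial guesses about the tablet, when we care about how people respond to their own scatter.

What matters most is choosing the trials, and I should do that separately for every student, because they will settle at different times. I start with shots 81 to 90 and estimate their mean error by intercept-only bisquare regression. I save the width of its 95% confidence interval, which for n shots is 2·t(0.975, n−1) times the standard error. Then I repeat for 80 to 90, 79 to 90, and so on down to 1 to 90. The interval should shrink as settled shots accumulate and swell once learning shots enter. The narrowest one defines that student's steady state.

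Inside that stretch, I run a robust regression of e[t+1] − e[t] on e[t], with an intercept. The negative of the slope is the rate, and it goes into my table with its confidence interval and the shot range.

Before trusting it, I will mark the stretch on a plot and look for level errors close to zero, because there is always a narrowest interval even if learning never finished. I will flag very short stretches and refit from a slightly later shot to see whether the answer holds. That check matters because the rule rests largely on simulation.

I will also shuffle the retained errors and recompute the rate for comparison. Uncorrelated errors give about one, so I must not describe that value as complete correction.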